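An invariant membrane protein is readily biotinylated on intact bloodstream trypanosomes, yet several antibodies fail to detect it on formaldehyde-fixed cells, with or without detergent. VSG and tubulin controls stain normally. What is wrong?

Most likely the VSG coat is hiding the epitopes, especially if you fix at room temperature or 37°C. Biotinylation reagents are small enough to slip between VSG molecules, but antibodies are not. Warm fixation probably cross-links mobile VSG over shorter proteins, forming a barrier that detergent does not open, whereas fixation at 0°C seems to preserve gaps. Neither control tests this, since VSG is exposed and tubulin is reached from inside.

I would work through the possibilities in this order:

1. The coat or cross-linking is blocking access. Chill the cells before they meet fixative. Dilute with five volumes of ice-cold PBS containing 10 mM glucose, pellet at 4°C and wash cold. Resuspend, add an equal volume of ice-cold 6% formaldehyde and hold at 0°C for 10 minutes, then quench with 100 mM glycine and wash. Compare with your usual fix, with and without detergent. As a fallback, air-dry washed, unfixed cells onto slides and fix in methanol at -20°C for 10 minutes, or cold acetone for 5, then rehydrate in PBS. A new outline with either treatment points to masking.

2. The antibodies only recognise unfolded protein. This is common when they were raised against peptides or bacterial fragments. Check that they detect the right band in your streptavidin pull-down, then try treating fixed cells with 1% SDS for 5 minutes, washing thoroughly, or with 10 mM citrate, pH 6, at 95°C for 10 minutes.

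3. The protein is too sparse. A blot pools millions of cells, whereas a few thousand copies spread over one cell can be invisible. Incubate with primary overnight at 4°C and use tyramide amplification. Look carefully near the kinetoplast, as the protein may be confined to the flagellar pocket.

The fixation comparison is the quickest test. Cold fixation may not rescue every target, so include ISG70 as a coat-shielded control if you can. To implicate the coat specifically, lyse cells hypotonically on ice with protease inhibitors, then warm the ghosts to 37°C in pH 8 buffer for 5 to 15 minutes before fixing. Endogenous GPI-PLC releases much of the VSG, although it may also release your protein if that is GPI-anchored.

Confirm any new signal against knockdown or knockout cells. If nothing works, tag the endogenous protein, preferably on a cytoplasmic domain if it has one, and check that the tagged version is still surface biotinylated.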